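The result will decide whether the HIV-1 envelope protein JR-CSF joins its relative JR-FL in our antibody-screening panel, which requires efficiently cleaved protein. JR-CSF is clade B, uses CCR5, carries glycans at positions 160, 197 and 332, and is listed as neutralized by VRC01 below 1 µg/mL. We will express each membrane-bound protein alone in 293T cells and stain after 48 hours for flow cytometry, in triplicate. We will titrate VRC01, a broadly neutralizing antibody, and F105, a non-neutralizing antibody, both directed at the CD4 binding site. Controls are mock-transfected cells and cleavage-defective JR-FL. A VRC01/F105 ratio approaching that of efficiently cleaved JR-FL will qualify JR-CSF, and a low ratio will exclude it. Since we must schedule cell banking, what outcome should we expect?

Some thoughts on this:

A high VRC01/F105 ratio reports cleavage because cleaved, closed trimers largely exclude F105, whereas uncleaved ones expose its epitope. Comparing two strains this way also assumes that VRC01 binds their closed trimers about equally well.

Different expression levels should mostly cancel, since both antibodies see the same cells, and mock subtraction handles background. Shedding of gp120 leaves gp41 stumps that neither antibody recognizes, so it should mainly reduce both signals together. Neither seems likely to reverse the decision.

The glycan at 197 is harder to dismiss. It sits at the rim of the CD4 binding site and restricts antibody access in the closed trimer. JR-FL naturally lacks it, making that reference unusually accessible to VRC01. Neutralization below 1 µg/mL sounds reassuring, but blocking infection after a long, warm incubation does not require filling all three sites on a trimer. A short stain followed by washes measures occupancy, and slow binding could leave that low. Titration helps only if the curves really reach equilibrium and saturation.

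Meanwhile, even efficiently cleaved protein includes some uncleaved or open molecules that bind both antibodies. Suppose these make up 10% in each strain. If VRC01 fills the closed JR-FL trimers, the ratio is 100 to 10. If it fills only a fifth of the closed JR-CSF sites, its signal is 18 plus 10, giving a ratio of 2.8 with identical cleavage. Cleavage-defective JR-FL would sit near one, so JR-CSF would resemble the failed control, and triplicates would simply reproduce the bias.

My forecast, held with moderate confidence, is that JR-CSF risks giving weak VRC01 staining and a ratio well below that of JR-FL despite being efficiently cleaved. A high ratio can qualify it, but a low one should not exclude it. Keep its banking slot provisional, and settle cleavage directly by blotting biotinylated surface protein for gp120 versus gp160 alongside both JR-FL controls.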